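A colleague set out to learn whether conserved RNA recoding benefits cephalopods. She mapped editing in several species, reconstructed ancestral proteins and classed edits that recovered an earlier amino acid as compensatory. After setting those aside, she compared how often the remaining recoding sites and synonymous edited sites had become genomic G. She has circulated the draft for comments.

The compensatory label here rests entirely on ancestry, which establishes only that G used to be tolerated. Adaptive editing needs both variants to be tolerated too, so it also predicts plenty of strong restorative sites. Meanwhile, the retained sites may now favour G.

She should reinstate everything and calculate what valueless editability would imply. For each path, she should infer ancestral editing from two species other than the tested descendant, including one descended from that ancestor. Let N and S count recoding and synonymous sites above 10% editing, and Nw and Sw those below 5%. Provided weak sites favour A and stronger unwanted editing is purged no less efficiently, NA = S × Nw/Sw caps the strong sites favouring A. Expected replacements are then at least NA × RN + (N − NA) × RS, with RN and RS the background nonsynonymous and synonymous A-to-G rates. A significant deficit against simulated totals would support adaptation across the set.

Her original rate comparison has gone in opposite directions in different labs, and nobody has settled why. She should report how her conclusion responds to species choice and, separately, to the definition of ancestral editing.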